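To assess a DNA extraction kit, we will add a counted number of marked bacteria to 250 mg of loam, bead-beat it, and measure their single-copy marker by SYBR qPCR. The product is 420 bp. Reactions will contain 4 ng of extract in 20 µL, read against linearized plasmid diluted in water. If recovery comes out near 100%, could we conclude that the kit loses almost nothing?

This recovery figure compares a target in a crowded mixture with a reference on its own. If the mixture favours detection, that advantage can offset real losses and look like perfect performance.

Soil DNA may confer just such an advantage. In long SYBR assays, DNA-poor standards can amplify less efficiently than rich extracts, for unproven reasons, while producing an acceptable curve. A fivefold overestimate would make 20% recovery appear complete, and you would endorse a poor kit.

Please include 0.05 ng/µL of non-target DNA, such as pUC19 checked against your primers, in the master mix for standards, extracts and blanks alike. Mixes vary in their response, so calculate efficiencies from the individual fluorescence curves, and report recovery only once those of standards and extracts agree.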